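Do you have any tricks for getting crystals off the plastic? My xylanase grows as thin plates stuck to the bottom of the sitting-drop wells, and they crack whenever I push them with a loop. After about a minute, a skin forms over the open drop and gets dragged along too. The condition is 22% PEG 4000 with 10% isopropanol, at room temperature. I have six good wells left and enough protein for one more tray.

Stop pushing the crystals and move the plastic instead. Press a fine needle or microtool firmly into the well floor just beside a plate, without touching it. The plastic deforms and the crystal often pops free. Waft it upwards with a little liquid, then lift it edge first in a loop of matching size or on a mesh mount. Practise on your worst well.

Deal with the skin before you start. It is probably PEG and denatured protein collecting at the surface as the drop evaporates, and isopropanol loss makes that worse. Cut open only one well at a time and immediately add 2 to 5 µL of its reservoir solution. Keep damp tissue nearby and reseal between attempts. If you need longer, cover the drop with paraffin oil, ideally shaken with reservoir solution beforehand so that it draws out less alcohol. Any skin that does form can be cut around the edge and pulled aside with a spare loop.

Have the cryoprotectant ready first. Freshly made reservoir solution containing 15 to 20% glycerol or ethylene glycol, with the PEG and isopropanol kept at full strength, is a good start, and a few seconds in it is enough. If a plate won't release, try a gentle stream of reservoir solution from a pipette, then deliberately cut off a clean piece. A single fragment 50 µm across is often plenty at a synchrotron.

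Save the broken bits as seed stock for your last tray. I would set that up as hanging drops on siliconised coverslips, where crystals tend to settle away from the glass. Try 16 to 22% PEG with seeds diluted 100-fold to 10,000-fold, since slower growth often gives thicker plates. If you prefer sitting drops, coat the wells with a very thin smear of vacuum grease. Hold off on that tray until you have tested a crystal or two, as you may already have all you need.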